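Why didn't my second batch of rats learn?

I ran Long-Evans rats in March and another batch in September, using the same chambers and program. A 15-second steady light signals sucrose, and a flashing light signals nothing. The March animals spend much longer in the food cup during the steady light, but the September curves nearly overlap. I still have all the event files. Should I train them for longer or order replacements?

Rescore them before doing either. Cohorts on the same protocol can express learning differently. Your September rats may dart in promptly or poke repeatedly during the steady light while accumulating little time.

Plot three things for every animal: percentage time, entry count and reversed latency (15 seconds minus the delay to first entry). Trials with no activity get zero throughout. Treat heads already in the cup consistently.

Picking the best measure for each batch won't solve this, because individuals differ too and can change with training. Instead, give each rat its own table of trials, with both lights and all days together. Z-score its three columns and run PCA on that table alone, leaving out the labels. Keep the first component scores, flipping the sign if needed so that higher means more approach. Average them per light and day, then examine batch × cue and batch × cue × day in a mixed ANOVA.

Present these beside all three original measures. The approach comes from one laboratory and may not remove the whole batch difference, so inspect individual loadings and curves. Only call a rat a nonlearner when every measure agrees.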